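A cell stained with a mitochondrial dye can actually brighten while the microscope's light is damaging it. I mention this because your proposal brought it to mind. Dye escapes from the injured mitochondria and fluoresces in the endoplasmic reticulum, so someone measuring the whole cell may praise a dye that is abandoning its target.

Cancer researchers meet something similar. Fluorescent protein from a mouse tumour drains to a lymph node and lodges on cells that normally live there, making a cancer-free node look invaded. Each time, the glow has outlasted its link to the thing it was meant to identify.

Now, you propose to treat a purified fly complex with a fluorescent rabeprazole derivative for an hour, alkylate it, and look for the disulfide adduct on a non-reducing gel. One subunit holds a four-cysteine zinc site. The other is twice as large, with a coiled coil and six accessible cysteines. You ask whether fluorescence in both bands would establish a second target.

Your label also has a breakable attachment, somewhere else to go, and time to get there. Think of the zinc site as the mitochondrion or tumour, and those six thiols as the place where the label settles. Disulfide exchange could brighten the large subunit at the small one's expense. Two bands would therefore leave a second target unproven, and a block applied after an hour would only preserve the confusion.

Instead of sorting out misplaced signal afterwards, as the microscopists do, try to prevent it. Have N-ethylmaleimide (NEM) present before the probe arrives. It blocks free cysteines, but mostly spares those on zinc, which still take up the probe. I can't promise that for your fly site, so try 0, 1, 10 and 50 mM for 10 minutes at room temperature. Without removing it, label with 1 µM probe for 2.5 minutes, then add non-reducing sample buffer. If the large band fades while the small one strengthens, transfer is the likely explanation, and you should continue with the lowest effective dose.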